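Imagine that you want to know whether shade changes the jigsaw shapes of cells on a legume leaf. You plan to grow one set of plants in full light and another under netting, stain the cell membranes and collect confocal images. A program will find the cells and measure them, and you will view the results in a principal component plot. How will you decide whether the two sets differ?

Start by putting the program's outlines on top of your pictures. Then trace a few fields from each group yourself and compare.

Here is why. In Arabidopsis, the program PaCeQuant often reports smaller, less wavy cells than people get by tracing along a diagonal. A big loss of lobes still shows, but a mutant with extra lobing can land right on wild type in the plot. One suspicion is that the software stumbles over the biggest, wiggliest cells. Another is that the two methods pick and draw cells differently, while the plot drowns a small change. For your legume, I'd bet an afternoon's checking on something similar turning up.

Next, test two numbers separately. Circularity is four pi times area over perimeter squared. Solidity is area over convex hull area. Both generally drop as lobing grows.

If your tracings agree with the program, keep its measurements. Otherwise, hide the labels and trace every in-focus cell touching each field's diagonal. Either way, say "unchanged" only when confidence intervals across plants exclude a difference you would care about.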